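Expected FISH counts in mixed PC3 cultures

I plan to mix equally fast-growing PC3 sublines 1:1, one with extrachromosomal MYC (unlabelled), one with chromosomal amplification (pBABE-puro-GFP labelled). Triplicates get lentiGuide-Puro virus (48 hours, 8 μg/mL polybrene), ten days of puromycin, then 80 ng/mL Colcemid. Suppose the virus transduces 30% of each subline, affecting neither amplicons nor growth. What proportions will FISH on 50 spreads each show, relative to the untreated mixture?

The proportions depend on which cells survive puromycin, and your sublines enter selection on different terms. The chromosomal line carries pBABE-puro-GFP, so it is already resistant whether or not it receives lentiGuide-Puro. The unlabelled ecDNA line survives only if transduced. From 100 cells of each, you keep about 30 ecDNA cells and all 100 chromosomal cells. Some silencing of the pBABE cassette would soften this, but it would have to be nearly complete to restore 1:1.

Puromycin might also stress resistant ecDNA cells or favour lower copy numbers. That could move the count somewhat, but is probably minor beside the loss of 70% of that subline.

Expect roughly 23% ecDNA and 77% chromosomal spreads, or about 12 and 38 out of 50, against 25 and 25 in the untreated mixture. Sampling will move each count by about three. This will look like virus-induced ecDNA loss even though the virus did nothing to the amplicons. To avoid it, use a guide vector with a marker neither line carries, such as blasticidin resistance, or relabel without the puromycin cassette. A no-virus mixture given puromycin should confirm the problem by becoming almost entirely GFP-positive.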